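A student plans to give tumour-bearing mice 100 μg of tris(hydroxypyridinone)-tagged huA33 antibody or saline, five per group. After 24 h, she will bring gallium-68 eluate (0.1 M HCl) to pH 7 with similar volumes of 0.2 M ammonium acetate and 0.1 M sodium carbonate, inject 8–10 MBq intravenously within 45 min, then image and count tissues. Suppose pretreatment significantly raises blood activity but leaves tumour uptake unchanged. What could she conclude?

The amounts set the scale. Ten MBq of gallium-68 is roughly 0.1 pmol, whereas 100 μg of antibody is about 670 pmol. At around one chelator per antibody, capacity exceeds tracer several thousandfold.

Hydrolysis during the wait could make gallium unavailable. However, the tracer is roughly nanomolar or less, acetate offers weak complexation, and soluble hydroxo species remain exchangeable. Some colloid may form with eluate impurities and go to liver and spleen, but it would have to take nearly all the dose to prevent capture. Both groups receive the same preparation, and the rise in blood activity argues that a meaningful fraction remains available.

Timing matters more. IgG circulates for days, so roughly a fifth to a third of the dose may remain in blood at 24 hours. Injected gallium meets that pool first. Once captured, it enters tumour over many hours, while decaying with a 68-minute half-life.

She could reasonably conclude that the result supports gallium capture by circulating conjugate, with no demonstrated tumour pretargeting on this schedule. It does not show that the antibody failed to reach the tumour. Plasma size exclusion would confirm antibody-bound activity, and a longer interval or a clearing step would test whether circulating conjugate is the obstacle.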